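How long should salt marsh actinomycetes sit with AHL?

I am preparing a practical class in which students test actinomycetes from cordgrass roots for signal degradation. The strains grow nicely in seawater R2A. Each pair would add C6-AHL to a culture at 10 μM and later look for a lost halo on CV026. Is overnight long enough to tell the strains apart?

Overnight is reasonable, but the liquid matters more than the timing. Uninoculated seawater R2A can make the halo disappear, so the whole class might discover degraders whatever strains they receive.

Keep R2A for growing the cultures. Have students spin down 0.5 mL, pipette away all the broth, rinse with phosphate-buffered saline (PBS), and mix the pellet into 0.5 mL of PBS with 10 μM C6-AHL. Each pair also needs two cell-free PBS tubes, one with AHL and one without. Shake everything overnight at 30°C, check that the pH is under 7.5, and load equal amounts of cleared liquid into CV026 plates. Read them after a day at 30°C.

A faded halo counts only beside a clearly purple incubated AHL control, so try that control yourself before class. Why the medium causes trouble is uncertain, and buffering it may not suffice.

Have students call their hits candidates until boiled-cell tests and mass spectrometry support them. A purple well does not rule out activity, since secreted enzymes leave with the broth.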